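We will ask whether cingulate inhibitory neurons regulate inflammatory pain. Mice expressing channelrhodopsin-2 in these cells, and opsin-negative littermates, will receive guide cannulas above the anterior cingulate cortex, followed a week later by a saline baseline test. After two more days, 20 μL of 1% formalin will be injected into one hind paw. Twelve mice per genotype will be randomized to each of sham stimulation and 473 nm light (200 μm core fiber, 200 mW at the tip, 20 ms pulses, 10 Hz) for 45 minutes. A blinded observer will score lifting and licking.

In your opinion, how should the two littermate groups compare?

I take the two littermate groups to be the opsin-negative mice given sham stimulation or light. Without channelrhodopsin they ought to match, provided nothing else distinguishes them. Both get the cannula injury, saline injection, handling and formalin, so those effects are shared. That leaves what the light does besides opening channels.

Blue light is strongly absorbed by blood and becomes heat. Here, 200 mW through a 200 μm core gives about 6,400 mW/mm² at the tip, whereas channelrhodopsin needs only a few mW/mm². The 20% duty cycle still leaves 40 mW on average, or 108 J over 45 minutes. At a rough 0.1–0.25°C per milliwatt, I estimate local warming of 4–10°C. The 80 ms gaps are too short for that heat to clear. Since one or two degrees can alter firing, this is ample to disturb the cingulate, and sustained exposure could injure tissue near the tip.

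Visible light leaking from the implant could also distract the mice or reveal their group to the observer. An opaque sleeve largely fixes that, and I consider it minor beside the heating.

So I wouldn't expect the littermate groups to match. My best guess is that illuminated mice will lift and lick less than sham mice, especially in the second phase, because warming often suppresses firing and cingulate disruption tends to reduce pain behaviour. The direction is less certain than the tissue disturbance and needs testing. Such a reduction would mimic the intended effect of activating inhibitory neurons, and subtracting it wouldn't rescue the experiment, since the opsin would be acting in overheated cortex. I'd reduce the tip power to about 5–10 mW, confirm that this drives the neurons, and check that illuminated littermates then match shams and show no light-induced damage on histology.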